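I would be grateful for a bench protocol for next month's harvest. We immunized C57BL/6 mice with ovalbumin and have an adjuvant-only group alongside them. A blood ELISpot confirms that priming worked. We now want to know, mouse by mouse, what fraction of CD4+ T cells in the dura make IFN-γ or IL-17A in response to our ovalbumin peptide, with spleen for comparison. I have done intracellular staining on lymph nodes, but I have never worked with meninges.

Your readout arises when T cells recognize peptide, accumulate cytokine under a secretion block and survive to be stained. With lymph nodes, you dissociate first. With dura, stimulate the intact tissue and digest it afterwards, since this reportedly preserves viability substantially better. Responders will be rare, so cell death adds noise and could skew their frequency.

1. Perfuse the mice to clear circulating cells. Lift each dura from the skullcap in ice-cold PBS, keeping it in one sheet.
2. Immerse it in RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL peptide and brefeldin A at the supplier's recommended concentration. Incubate for 4 hours at 37°C in 5% CO₂.
3. In parallel, give peptide to adjuvant-only duras and brefeldin A alone to some immunized duras. For a positive control, replace peptide with 20 ng/mL PMA and 1 µg/mL ionomycin.
4. Once stimulation is finished, digest each sheet for 30 minutes at 37°C in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
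5. As untested precautions, maintain brefeldin A during digestion, and pellet the stimulation medium so that you can add back escaped cells.
6. Vortex, pipette vigorously and strain through 70 µm mesh. Wash twice with cold PBS and transfer to a V-bottom plate.
7. Apply viability dye and surface antibodies, then fix, permeabilize and stain both cytokines.

Report each fraction p with its live CD4+ count n and counting standard error, √(p(1−p)/n). Stimulate spleens as suspensions, and acknowledge that difference when comparing organs.

These concentrations are working values, and the survival advantage rests on one laboratory's unquantified experience. Digesting first can still work, so test both orders beforehand on a few matched duras with identical reagents. Judge them by viability, absolute live CD4+ numbers and signal over the no-peptide control.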